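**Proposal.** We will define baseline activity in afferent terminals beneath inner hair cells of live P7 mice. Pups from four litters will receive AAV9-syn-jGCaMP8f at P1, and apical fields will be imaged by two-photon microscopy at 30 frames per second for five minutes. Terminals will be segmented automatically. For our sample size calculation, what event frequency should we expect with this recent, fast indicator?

**Review.** The expected frequency depends on what the recording can resolve, and each measurement here comes from a speck of tissue. However responsive a reporter molecule is, a small number of them gives a noisy trace, from which a peak detector recovers only the biggest excursions.

One might expect jGCaMP8f to exceed the roughly 1.6 pooled transients per minute per hair cell obtained with GCaMP6 transgenics. Delivered this way, however, it gives about a tenth of the transgenic frequency, even at maximal available titre. The terminals probably express it too weakly, although the contributions of sensor, delivery and strain have not been disentangled. Many five-minute traces would be empty, and the baseline would greatly understate activity.

I recommend rewriting this aim around Snap25-GCaMP6s, because sufficient expression should outrank sensor generation when the rate itself is the result. Base the calculation on a mean of about 1.6 per minute per hair cell and a standard deviation of about 1.2, allowing for cells sharing an animal. To make your counts comparable, pool each hair cell's terminals and merge peaks that fall within one second.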